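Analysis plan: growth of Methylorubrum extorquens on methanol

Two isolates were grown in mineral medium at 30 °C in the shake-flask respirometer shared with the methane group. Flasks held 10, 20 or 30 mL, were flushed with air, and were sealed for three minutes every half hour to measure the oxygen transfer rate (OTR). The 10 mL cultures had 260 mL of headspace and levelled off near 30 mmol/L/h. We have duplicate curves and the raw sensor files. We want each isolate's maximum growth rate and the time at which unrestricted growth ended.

The feed gas determines how these curves should be read. With only a few percent oxygen, as in non-explosive methane mixtures, the OTR tends to bend over for hours before becoming flat. A likely contributor is that respiration removes an appreciable share of the headspace oxygen, weakening the driving force for transfer. Our flasks received air, so that loss should be negligible. We will use the ordinary reading of an exponential rise ending in a sharp corner.

1. We will record the fractional oxygen loss per closure, calculated as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). In moles, litres, hours, bar and kelvin, the 10 mL flasks give 0.030 × 0.010 × 0.05 × 0.08314 × 303 / (0.21 × 0.26), or about 0.7% of the oxygen present. This needs no correction.

2. We will look through the raw traces for leaks and sensor faults as part of routine quality control.

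3. We will plot ln(OTR) against time for each flask and fit the straight section, from the end of the lag to the last reading before the corner. Its slope is the maximum specific growth rate.

4. We will report the corner, where the plateau begins, as the end of unrestricted growth. The measurement cycle limits the resolution to about half an hour.

5. We will compare the three fills. If oxygen transfer sets the plateau, larger volumes will reach it earlier and at a lower OTR. Its height then represents kLa × C*, the transfer coefficient multiplied by the oxygen saturation concentration.

6. We will tabulate growth rates and corner times by isolate and fill, showing both duplicates. Corner times will be compared only between flasks of equal volume, with starting cell densities stated alongside them.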